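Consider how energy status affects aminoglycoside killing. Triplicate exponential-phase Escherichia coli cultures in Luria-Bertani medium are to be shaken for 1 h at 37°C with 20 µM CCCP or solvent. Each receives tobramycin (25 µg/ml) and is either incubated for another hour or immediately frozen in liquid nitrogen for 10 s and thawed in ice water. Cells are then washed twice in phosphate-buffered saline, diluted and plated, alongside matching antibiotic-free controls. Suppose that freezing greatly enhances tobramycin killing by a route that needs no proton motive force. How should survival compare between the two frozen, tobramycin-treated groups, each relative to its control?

The straightforward expectation is that both frozen groups will show similarly low survival. CCCP dissipates the proton motive force that normally drives aminoglycoside uptake, so it should protect cells during the hour at 37°C, but it should not block a route that needs no such force.

Could ordinary, energy-dependent uptake add enough killing in the solvent group to separate the two? That would require appreciable time with the drug while warm. These cells are frozen immediately, thawed in ice water, where such uptake is very slow, and then washed twice and diluted before plating, so its contribution should be small beside the large effect of freezing. Any loss of viability from CCCP or freezing alone also occurs in the matching antibiotic-free controls and is divided out.

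The expectation therefore holds. Relative to their own controls, the CCCP-treated and solvent-treated cells should both be killed extensively by freezing with tobramycin, and to about the same degree, with CCCP giving little or none of the protection it gives at 37°C.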